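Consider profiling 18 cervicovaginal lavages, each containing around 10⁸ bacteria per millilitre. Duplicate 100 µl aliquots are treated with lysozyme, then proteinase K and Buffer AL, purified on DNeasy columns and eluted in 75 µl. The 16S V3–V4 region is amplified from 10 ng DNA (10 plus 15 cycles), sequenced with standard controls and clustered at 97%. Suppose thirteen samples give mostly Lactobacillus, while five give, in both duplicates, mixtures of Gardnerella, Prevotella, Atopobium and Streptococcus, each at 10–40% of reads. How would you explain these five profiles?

Before reading these mixtures as biology, it is worth asking whether reagent DNA could have produced them, since duplicates share reagents and would agree either way. Routine 16S profiling grew up on bacteria-rich material such as stool and soil, and it relies on sample DNA overwhelming the traces in kits and PCR mixes.

Your lavages meet that condition. Each 100 µl aliquot holds about 10⁷ bacteria, whereas reagent background is roughly hundreds to thousands of genome equivalents per extraction. Even with only 10% recovery, that leaves a margin of a hundredfold or more. Human DNA may make up much of the 10 ng input, but even a 1% bacterial share supplies tens of thousands of genomes. To produce four genera at 10–40% each, contamination would have to exceed the sample's own template, and it should then also be conspicuous in the other thirteen lavages, which have similar loads. The organisms also fit poorly: Gardnerella, Prevotella and Atopobium are characteristic vaginal companions, while reagents typically contribute water-associated genera such as Ralstonia. Streptococcus can be a handling contaminant, but it also colonises the vagina, which explains this abundance much better.

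I would read these five as real, Lactobacillus-depleted mixed communities, corresponding to community state type IV, the pattern associated with bacterial vaginosis. Five of eighteen is an unremarkable frequency. The read percentages only approximate cell proportions, and a clinical diagnosis would rest on symptoms and Amsel or Nugent assessment, but the profiles reflect bacteria present in those lavages.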